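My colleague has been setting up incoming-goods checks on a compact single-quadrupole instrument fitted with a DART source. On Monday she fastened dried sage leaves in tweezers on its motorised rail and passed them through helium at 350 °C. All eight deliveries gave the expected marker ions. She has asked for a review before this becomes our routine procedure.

Most people would start with bare leaves, but even intact ones can scorch and shed into the inlet, whatever the analyser. Later deliveries could therefore show earlier deliveries' markers.

Check a blank and clean the interface if needed. Then repeat with 10 mg of sage in the tip of a twice-folded filter-paper cone, clamped shut and parked on the gas axis for 30 seconds. Paper traps fragments while letting analytes out. Run empty cones between deliveries, and verify that weak markers remain detectable, since performance on this instrument is unproven.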